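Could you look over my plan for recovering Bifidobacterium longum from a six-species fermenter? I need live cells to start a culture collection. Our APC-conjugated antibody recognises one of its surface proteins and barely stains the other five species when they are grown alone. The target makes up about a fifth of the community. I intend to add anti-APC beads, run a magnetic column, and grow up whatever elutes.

Stocks made that way could be labelled pure while containing several species. In the fermenter, neighbours can stick to B. longum, and they will follow it through column washes without ever binding your antibody. Even a small carryover can multiply in broth.

I would detach them enzymatically. Bind the antibody and beads as planned, wash, and divide the sample in two. Drain the pellets well, as leftover serum would inhibit the enzyme. Give one about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, and keep the other in buffer. Run each over a conditioned column, wash three times, and elute away from the magnet in 500 µL.

Digestion can release attached bacteria while sparing the label and magnetic retention, although your antigen may be more sensitive. Examine both eluates and flow-throughs by cytometry. You want fewer non-fluorescent events in the treated eluate with similar target recovery, so reduce the time if you lose target. Finally, plate the cells to confirm that they grow, and identify colonies by sequencing before freezing stocks.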